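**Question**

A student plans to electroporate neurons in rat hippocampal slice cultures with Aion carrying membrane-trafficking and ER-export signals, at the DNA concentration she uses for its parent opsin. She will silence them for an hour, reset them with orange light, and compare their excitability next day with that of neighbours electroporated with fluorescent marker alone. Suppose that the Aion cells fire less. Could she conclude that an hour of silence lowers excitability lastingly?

**Model answer**

Injury from electroporation is the obvious worry, but the comparison cells undergo it too.

The weak point is that a more efficiently delivered protein is given at an unreduced dose, and then assumed to be inert between uses. Raising the fraction that arrives can turn a suitable dose into an excessive one. Any resulting disturbance would be there before the treatment, yet be credited to it.

Here only the Aion cells bear that load, and only they are silenced. If the load itself reduces firing, she would report plasticity where there was a standing side effect. The conclusion is therefore not yet justified.

Enhanced Aion needs less expression: in rat hippocampal neurons, about a quarter of the DNA matches the parent's silencing. In fly larvae, it impairs baseline nociception from a 20×UAS vector, although 5×UAS is enough for inhibition. That defect has no known cause, and whether slices suffer anything similar must be measured.

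She should start with a quarter of her usual DNA and add Aion cultures that receive no activating light and are protected from stray light. Their firing should match that of marker-only cells. If it doesn't, she should exclude light leaks and lower the dose again. With that baseline normal and silencing confirmed, she can test her claim by comparing illuminated with unilluminated Aion cells, using marker-only neighbours to control for the light.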